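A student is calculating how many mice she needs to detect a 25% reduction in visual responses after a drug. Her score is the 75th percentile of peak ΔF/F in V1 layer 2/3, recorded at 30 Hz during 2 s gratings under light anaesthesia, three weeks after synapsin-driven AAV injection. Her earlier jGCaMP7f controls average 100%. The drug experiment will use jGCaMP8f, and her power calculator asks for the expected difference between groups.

Each recorded peak is the largest sample of overlapping spike-evoked transients. Faster decay leaves less overlap and lets peaks escape between frames, so larger single-spike signals need not produce larger grating responses. The conversion must therefore come from a matching stimulus and frame rate, where jGCaMP8f gives roughly 0.4 times jGCaMP7f.

It follows that difference = old benchmark × indicator ratio × fractional reduction = 100 × 0.4 × 0.25, or about 10 percentage points instead of 25. Because the ratio is approximate, she should check it in jGCaMP8f controls and take the between-mouse standard deviation from them too.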